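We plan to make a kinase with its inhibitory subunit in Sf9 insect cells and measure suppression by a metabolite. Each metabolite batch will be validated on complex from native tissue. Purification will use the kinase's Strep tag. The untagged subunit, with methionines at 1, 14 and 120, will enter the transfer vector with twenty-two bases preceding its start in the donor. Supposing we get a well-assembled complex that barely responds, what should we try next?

A spoiled metabolite is what most people would suggest, but your native complex covers that. I'd turn to the stretch of DNA that comes along merely because of where the donor is cut. Sequence in front of a correct gene can change where its protein begins, probably by sending ribosomes to a later start. When recovery depends only on sticking to another protein, the shortened form may purify perfectly well.

For you, that would mean twenty-two donor bases favouring methionine 14, and the kinase collecting a subunit thirteen residues short. If inhibition needs those residues, you would underestimate it and might go hunting for a missing cofactor. The evidence is slight and comes from mammalian cells, so in Sf9 this is a suspicion to test.

The possibility to exclude is that a cloning remnant has made a truncated subunit dominant, preserving assembly while removing regulation. Rebuild the insert with only a cloning site and a suitable initiation context before the native coding sequence, adding no N-terminal tag and keeping residue two. Make another that starts at methionine 14, and sequence both from the promoter onward. Run the original, rebuilt and deliberately shortened complexes together on a gel that resolves 1.4 kDa. If I'm right, the original's main subunit band should match the short control, and the rebuilt one should sit higher. Then titrate the metabolite against all three and the kinase alone, to see whether the response returns with the terminus.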